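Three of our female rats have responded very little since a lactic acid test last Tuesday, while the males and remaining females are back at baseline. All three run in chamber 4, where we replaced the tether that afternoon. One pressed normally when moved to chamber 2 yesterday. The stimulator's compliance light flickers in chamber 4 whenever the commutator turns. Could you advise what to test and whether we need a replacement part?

This is almost certainly an intermittent connection in chamber 4, most likely the new tether or its plug. The flicker suggests the circuit opens during rotation, so the rats are losing stimulation. Normal pressing in chamber 2 argues strongly against a lasting acid effect.

Take chamber 4 out of use. With the stimulator disconnected, measure each tether conductor end to end while flexing it. Expect a steady reading of a few ohms at most, with no continuity between conductors. Check that the plugs seat fully and the pinout matches the old tether. Then measure through the commutator alone while turning it slowly.

If the tether fails, replace it. If the commutator drops out, clean it as the manufacturer directs and replace it if that doesn't help. If both pass, swap in chamber 2's stimulator cable, then its stimulator. Meters can miss brief dropouts, so borrowing a good tether is worthwhile before ordering anything. Confirm the repair with an oscilloscope across a 10 kilohm dummy load while rotating, where 100 µA should give steady 1 V pulses.

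Meanwhile, run the other two females in a working chamber, and have the vet see either if she stays low or loses weight. Exclude chamber 4 data since the tether change, and get three stable baseline days at their original currents before testing again.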